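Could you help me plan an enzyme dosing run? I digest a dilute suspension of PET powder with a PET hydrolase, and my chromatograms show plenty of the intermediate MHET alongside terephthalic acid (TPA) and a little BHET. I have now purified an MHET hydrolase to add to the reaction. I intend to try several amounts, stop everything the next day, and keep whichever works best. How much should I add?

That depends on when you harvest. Even a little free MHET hydrolase can slow depolymerization immediately, whereas removing inhibitory MHET pays only later. Conversion may therefore fall with dose at 24 hours, despite purer TPA, and peak at an intermediate dose around 48 hours.

Fix the PET hydrolase and try helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. At 12, 24, 36 and 48 hours, divide each summed molar amount of TPA, MHET and BHET by the helper-free sum. Choose the highest at your harvest time. Findings vary between labs, so confirm with a fresh series.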